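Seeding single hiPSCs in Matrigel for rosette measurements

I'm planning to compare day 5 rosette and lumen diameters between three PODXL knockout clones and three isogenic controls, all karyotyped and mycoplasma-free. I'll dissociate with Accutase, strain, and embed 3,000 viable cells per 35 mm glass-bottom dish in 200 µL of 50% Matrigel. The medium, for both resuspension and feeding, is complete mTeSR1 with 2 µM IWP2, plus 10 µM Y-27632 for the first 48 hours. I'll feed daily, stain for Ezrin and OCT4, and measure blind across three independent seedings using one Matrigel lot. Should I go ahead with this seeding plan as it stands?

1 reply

Survival is the first thing that could sink this, since isolated hiPSCs readily die from actomyosin hypercontraction in the hours after dissociation. You have Y-27632 in the resuspension medium as well as the feed, so the cells are protected from the moment they enter the gel. ROCK inhibition can influence apical shape and lumen opening, but both genotypes get the same exposure and then three days without it before measurement.

Density matters because merged cysts would inflate both diameters. Your 3,000 cells in 200 µL come to 15 per microlitre, or roughly 400 µm between neighbours if evenly dispersed. That is generous for structures likely to be around 100 µm across or smaller, particularly as some founders will die. Even modest survival should leave hundreds per dish, and straining reduces the clumps that would otherwise get a head start.

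The gel itself deserves a thought, because dilute Matrigel can let cells sink and spread on the glass. At ordinary stock concentrations, a 50% mixture still sets promptly at 37 °C and supplies ample laminin to orient polarity. Some colonies may touch the bottom, but flattened ones are easy to distinguish from cysts. Using one lot also keeps stiffness comparable between genotypes.

Finally, IWP2 might look like an unwanted differentiation cue. It blocks secretion of endogenous Wnts, which here helps suppress primitive streak differentiation, while the FGF2 and TGFβ in complete mTeSR1 continue to support pluripotency. Five days with daily feeding is reasonable, and OCT4 will reveal substantial drift. Ezrin could be weaker at the apical surface without podocalyxin, but the cavity remains recognizable inside the ring of OCT4-positive nuclei.

Yes, go ahead with the seeding as written. I am quite confident it will give you measurable rosettes, and three clones per genotype across three blinded seedings is a sound basis for finding out whether their dimensions differ.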